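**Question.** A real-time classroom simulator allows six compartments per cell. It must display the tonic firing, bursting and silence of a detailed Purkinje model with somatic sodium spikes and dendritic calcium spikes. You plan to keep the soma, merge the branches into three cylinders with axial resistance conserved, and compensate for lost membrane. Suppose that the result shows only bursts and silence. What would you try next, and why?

**Model answer.** The original has two sites of excitation separated by cable, and the reduction does not preserve that separation. Cable attenuates and delays signals, so shortening it alters when one site can trigger the other, even with every channel accounted for.

Which mode suffers must be established for each model. Neocortical pyramidal models can lose bursting. These Purkinje dendrites, however, are intrinsically excitable, and tonic firing lasts only while potassium current restrains them. A nearby soma probably breaks that restraint straight away. It would be a mistake to decide that six compartments are too few, or to expect more dendritic load to help.

I would replace the distance removed by collapse with a fifth compartment, long, thin and carrying dendritic channels, placed between the soma and the three cylinders. A length of 400 µm and diameter of 3 µm are starting values, since the right length depends on axial resistivity.

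After each adjustment I would recompute C, the original dendritic area divided by the reduced area, and multiply the original dendritic capacitance, calcium shell depth, and channel, pump and exchanger densities by it. I would add length if bursts began immediately, and search both longer and shorter if they vanished, until all three modes matched the detailed model.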